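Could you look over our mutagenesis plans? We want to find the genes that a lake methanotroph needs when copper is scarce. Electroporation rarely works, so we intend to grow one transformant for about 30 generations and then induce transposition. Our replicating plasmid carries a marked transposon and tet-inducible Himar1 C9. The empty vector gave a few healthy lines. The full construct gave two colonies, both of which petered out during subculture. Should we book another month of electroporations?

I would rebuild the plasmid first. Inducible promoters leak, and early transposition can destroy the donor or disrupt essential genes. Losing a fifth of the cells per generation leaves about 0.1% of the expected yield after 30 generations, so new transformants may fare no better.

1. Replace C9 (Q131R plus E137K) with E137K alone, keeping glutamine at position 131. You can offset its lower activity by inducing more cells.
2. Keep the tet promoter and add a theophylline riboswitch, favouring low background.
3. Passage under selection for at least 30 generations beside empty-vector, transposon-only and transposase-only controls. If only the full construct declines, weaken translation or try Q131R-only or wild-type enzyme.
4. Test the inducers separately and together, since theophylline may add nothing.
5. Expand independent transformants and sequence induced and uninduced samples. Count unique transposon-chromosome junctions, because plasmid reads can dominate.
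6. Pool independent inductions until that count plateaus at adequate depth.

Leakage is only an inferred cause, and the evidence for this design comes from Chlamydia. Step 3 will tell you whether it suits your methanotroph.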